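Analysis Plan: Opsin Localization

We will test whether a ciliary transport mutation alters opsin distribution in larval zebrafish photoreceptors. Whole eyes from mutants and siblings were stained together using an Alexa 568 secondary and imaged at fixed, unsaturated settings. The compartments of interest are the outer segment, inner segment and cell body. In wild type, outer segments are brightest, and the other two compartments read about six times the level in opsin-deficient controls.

These intensities arise from dye carried on bound secondary antibodies, so they track accessible opsin roughly linearly. Such staining can conceal a transport defect when the pool in transit is undetectable even in wild type, which calls for tyramide amplification. Here, both faint compartments stand well above the deficient controls, so a loss would be visible. We will therefore use the existing images. Blind to genotype, we will outline each compartment, subtract background, average within each larva and compare genotypes compartment by compartment, treating larvae as replicates.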